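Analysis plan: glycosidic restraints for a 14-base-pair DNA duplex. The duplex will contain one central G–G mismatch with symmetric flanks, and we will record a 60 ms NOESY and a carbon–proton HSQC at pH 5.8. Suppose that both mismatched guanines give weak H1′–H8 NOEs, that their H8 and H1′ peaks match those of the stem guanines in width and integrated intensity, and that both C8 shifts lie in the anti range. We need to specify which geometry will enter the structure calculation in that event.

In that event we will model the mismatch as anti–anti.

A weak H1′–H8 NOE can mislead when the resonances behind it are broad. In short duplexes at pH 5.4, a symmetrically flanked G–G mismatch can give broadened aromatic and NOESY peaks along with two upfield iminos, probably because a Hoogsteen pair is exchanging between syn–anti and anti–syn. With that pattern, we would withhold anti restraints.

In the outcome specified here, however, the H8 and H1′ peaks are as narrow and intense as those of the stem. Broadening is therefore not hiding a strong cross peak, and the weak NOEs have their ordinary meaning: the two protons are relatively far apart, as they are in an anti nucleotide. The C8 shifts independently agree. Neither a temperature series nor a modified strand is needed for this assignment.

We will tabulate the linewidths, NOE volumes and C8 shifts, restrain both glycosidic torsions to the anti range, and proceed with the standard refinement.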